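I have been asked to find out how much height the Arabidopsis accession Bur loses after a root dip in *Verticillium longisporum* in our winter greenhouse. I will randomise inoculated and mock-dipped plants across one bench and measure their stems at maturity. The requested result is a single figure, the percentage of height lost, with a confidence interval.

Bur in winter catches my eye, because it is then more stunted than Ler, and among winter-grown families from those parents the more colonised tend to be less stunted. That would matter if I were using height to judge how far the fungus had spread. Here, though, height loss is itself the question, and a ruler measures it directly. I need no colonisation assay to answer it. I will calculate 100 × (1 − mean inoculated height / mean mock height), bootstrap the interval, and report that as Bur's height loss under these conditions.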